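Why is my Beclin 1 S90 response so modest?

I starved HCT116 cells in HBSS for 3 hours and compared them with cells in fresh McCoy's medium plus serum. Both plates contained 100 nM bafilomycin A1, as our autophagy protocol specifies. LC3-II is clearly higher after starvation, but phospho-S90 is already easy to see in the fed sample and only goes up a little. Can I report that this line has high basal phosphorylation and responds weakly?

Best answer: You can't conclude either yet. Bafilomycin at that dose can switch on S90 phosphorylation by itself, so your "basal" band may be drug-induced. The likely cause is reactive oxygen species, since N-acetylcysteine prevents the effect, although that explanation is only lightly tested.

Repeat with fed and starved plates that get no bafilomycin alongside your treated pair. Divide phospho-S90 by total Beclin 1, and report the starved-to-fed ratio from the untreated plates alone. Comparing the two fed plates will then tell you how far the drug lifted your baseline.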